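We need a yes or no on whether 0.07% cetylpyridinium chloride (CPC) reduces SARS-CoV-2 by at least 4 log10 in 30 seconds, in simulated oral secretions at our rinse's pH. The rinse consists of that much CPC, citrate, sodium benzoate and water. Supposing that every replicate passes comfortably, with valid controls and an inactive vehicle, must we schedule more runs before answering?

Best answer: You're judging one component through a mixture, and a plentiful additive can get in the way even if it binds feebly. Phosphate buffer, for example, makes the enzyme KPC-2 look inefficient by competing with its substrate. Benzoate likewise suppresses CPC, though probably through micelles, so measuring CPC's full potency takes the pure compound, with excipients added back separately.

To overturn a pass, however, an additive would have to flatter CPC. Benzoate handicaps it, citrate has no detectable effect, and you have nothing else but water. Suppression could make a failure ambiguous, but if CPC clears the bar with benzoate present, it clears it without.

So schedule nothing further. Calculate each log reduction against its identically processed control, answer yes, and report "at least 4 log10" under your stated conditions.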